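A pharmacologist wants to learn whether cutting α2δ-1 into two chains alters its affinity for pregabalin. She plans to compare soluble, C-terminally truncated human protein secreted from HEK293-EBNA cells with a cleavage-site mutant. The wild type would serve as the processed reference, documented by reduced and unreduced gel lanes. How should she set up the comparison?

A hasty comparison could declare cleavage irrelevant after testing two uncleaved proteins. This wild type runs about 20 kDa lower when reduced, for unknown reasons, yet is mostly single-chain.

Reason from the bonds instead. Reduction breaks disulphides and spares the backbone, so δ can leave only if the backbone was already cut. Cleavage therefore predicts that reduction moves C-terminal blot signal to a small band and lowers intact mass by δ plus its glycans. She should test both on paired reduced and unreduced samples, and accept a processed reference only when its main species meets both predictions.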